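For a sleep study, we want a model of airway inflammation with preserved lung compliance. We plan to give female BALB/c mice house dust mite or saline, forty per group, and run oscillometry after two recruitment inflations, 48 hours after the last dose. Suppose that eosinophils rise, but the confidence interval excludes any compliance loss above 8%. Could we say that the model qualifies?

The usual objection to a null result is too few animals, but your interval would already exclude a large change in what you measured.

My concern is that a small excursion is being used to vouch for a whole range. Two systems can respond alike around one operating point and differ greatly elsewhere, and replication only sharpens the local answer.

Oscillometry moves a little air in an already inflated lung. After dust mite, its compliance falls by only about 3%, while full-range compliance from degassed lungs falls by about 35%, probably because degassing gives all lungs the same starting air volume. You could therefore certify mice that have lost a third of their compliance.

You could say only that small-amplitude measurements showed little difference, and that a substantial full-range deficit remains possible. To test the model, add a terminal maneuver after oscillometry. Under deep anesthesia, give pure oxygen for about five minutes and occlude the airway for five more. Inflate slowly to 40 cmH₂O, deflate to −10, and judge the model on the deflation slope at about 3–7 cmH₂O.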